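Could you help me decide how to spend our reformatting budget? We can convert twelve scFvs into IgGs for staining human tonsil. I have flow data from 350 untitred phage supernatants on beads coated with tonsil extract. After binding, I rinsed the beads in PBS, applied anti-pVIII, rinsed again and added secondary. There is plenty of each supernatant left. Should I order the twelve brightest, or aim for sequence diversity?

Hold the order until you know what that brightness means. With a rinse before the primary, nonspecifically attached phage can give strong signals in concentrated supernatants, so you might pay to reformat nonbinders.

Start by diluting phage without scFv across 10^8 to 10^10/mL. Stain one series your way and another with no early rinse, including a known binder if you have one. Leaving free phage present can flatten background, probably because they take up surplus anti-pVIII. This has not been widely tested, so let those controls decide.

If omitting the rinse gives a steadier baseline, rescreen your leftovers. After overnight binding at 4°C, pipette anti-pVIII directly into each mixture at 1 µg/mL and shake for an hour at room temperature. Then spin, wash once with PBS and apply secondary at about 4 µg/mL. Keep clones whose geometric mean is at least double the control average.

Even the new ranking reflects antigen abundance, yield and display. Titre and sequence the hits, then stain tonsil sections, expecting a sizeable fraction to fail. Spend your budget on distinct clones that stain convincingly.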